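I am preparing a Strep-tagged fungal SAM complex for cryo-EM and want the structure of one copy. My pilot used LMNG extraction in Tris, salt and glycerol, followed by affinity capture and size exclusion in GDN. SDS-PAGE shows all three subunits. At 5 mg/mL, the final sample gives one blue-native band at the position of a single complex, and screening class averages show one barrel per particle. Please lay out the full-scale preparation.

SAM can form artificial inverted dimers in detergent when exposed barrel edge strands meet. That shows up as a slower native band and two-barrel classes, and it is a reason to include arginine from extraction onward. Your sample is already monomeric at grid concentration, so scale up with the buffers you have.

1. Keep the membranes and buffers cold. Resuspend to about 10 mg/mL protein in your pilot extraction buffer. A typical recipe is 100 mM Tris-HCl pH 8.0, 150 mM NaCl and 10% glycerol with protease inhibitors.
2. Add LMNG last, matching the pilot's ratio of detergent to protein. Gentle mixing in 2% LMNG for 1.5 hours is a standard choice.
3. Pellet insoluble material by ultracentrifugation, and save a little supernatant for a gel.
4. Bind the remainder to Strep-Tactin, increasing the resin volume in proportion to the input.
5. Wash the resin in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.02% GDN.
6. Release the complex with 2.5 mM desthiobiotin in the same buffer, and pool the fractions containing protein.
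7. Reduce the volume to suit your size exclusion column, and run it in 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Use several injections if one would overload it.
8. Pool the centre of the peak and bring it to about 5 mg/mL, as before. Spin briefly to remove any precipitate.
9. Repeat your usual SDS-PAGE and blue-native gels to confirm that the large batch matches the pilot.
10. Freeze grids promptly with the blotting conditions that worked during screening. Check ice thickness, particle density and the range of views.
11. Collect data on the best grid. Proceed through motion correction, CTF estimation, particle picking, two-dimensional classification, initial model generation and refinement without imposed symmetry.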